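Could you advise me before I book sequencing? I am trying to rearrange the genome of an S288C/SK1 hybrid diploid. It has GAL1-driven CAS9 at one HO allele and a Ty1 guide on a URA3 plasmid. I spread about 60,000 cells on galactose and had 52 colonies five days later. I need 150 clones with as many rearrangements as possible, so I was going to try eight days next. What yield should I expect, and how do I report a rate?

Your CAS9 sits on only one homolog, so loss of heterozygosity (LOH) or chromosome loss can remove it. Cutting at Ty1 makes both far more frequent. Most of your colonies have probably lost the gene, but are unlikely to be undamaged. They probably gained a few alterations and stopped changing once Cas9 was gone, while cells that went on cutting died. Expect around three alterations each, aneuploidy aside, about half of them structural. A few hours of induction gives much the same, so do not count on gaining anything from eight days.

1. Make the remaining clones with two to four hours in galactose, then plate on glucose. Most cells should live. Staying with continuous induction would mean plating roughly a thousand times more cells for the same return.

2. Test your 52 colonies for CAS9 and keep the negatives. Record the event that removed it separately, since you selected for that event.

3. Remove the guide plasmid before analysis, for example on 5-FOA. Clones that retain CAS9 can express enough on glucose to keep cutting.

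4. Sequence a pilot from each batch. Score a terminal deletion paired with a terminal duplication as one candidate rearrangement. Use long reads or chromosome gels to confirm these and reveal balanced events.

5. Check that nearly all deletion and duplication breakpoints fall in the targeted repeats. Most LOH breakpoints will fall elsewhere, which does not by itself indicate off-target cutting.

6. Calculate the rate from pulsed clones only, as events divided by clones, assuming they arose in one division. Call it approximate, because Cas9 may linger. Your five-day colonies cannot give a rate, since you do not know when their cutting ended.

These expectations rest on few clones, one guide and one diploid background, and the timing of CAS9 loss is inferred. Let your pilot set the final numbers, and do not transfer them to haploids or strains with extra CAS9 copies.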